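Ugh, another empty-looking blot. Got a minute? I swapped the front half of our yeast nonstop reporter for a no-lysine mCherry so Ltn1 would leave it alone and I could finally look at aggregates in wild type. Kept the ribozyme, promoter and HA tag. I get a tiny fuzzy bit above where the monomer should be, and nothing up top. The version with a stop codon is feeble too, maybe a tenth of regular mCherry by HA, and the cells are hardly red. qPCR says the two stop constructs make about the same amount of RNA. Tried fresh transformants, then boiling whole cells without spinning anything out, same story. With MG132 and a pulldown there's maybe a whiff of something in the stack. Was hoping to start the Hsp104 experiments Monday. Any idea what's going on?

My bet is that lysine-free mCherry misfolds and is degraded independently of Ltn1, leaving too little to aggregate. Your stop control has normal RNA but little protein or colour, so the trouble starts without stalling. Poor translation is the runner-up. The fuzz could be CAT tails, but I wouldn't trust the stack signal yet.

1. For wild type, swap mCherry for a Protein A ZZ domain with every lysine changed to arginine, keeping HA and the ribozyme. It stays abundant without lysines and can aggregate without MG132. Check that its stop version matches normal ZZ, then confirm an Rqc2-dependent aggregate smear before testing Hsp104. Removing only mCherry's lysines near the stall is a fallback, though Ltn1 escape may be partial.
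2. For Monday, use the original reporter in ltn1Δ, with ltn1Δ rqc2Δ as the negative control.
3. Chase both mCherry stop constructs with cycloheximide for an hour, loading extra mutant. Rapid loss means degradation, while a low, steady band suggests checking codons and start context.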